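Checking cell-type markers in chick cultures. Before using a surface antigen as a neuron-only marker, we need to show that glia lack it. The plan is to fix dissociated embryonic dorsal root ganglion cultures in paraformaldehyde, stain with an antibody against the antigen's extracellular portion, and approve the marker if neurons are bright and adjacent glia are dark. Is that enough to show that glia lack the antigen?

A cell looks dark either because it lacks the antigen or because the preparation fails to reveal it there. In Drosophila larval fillets, fixation ahead of one Basigin antibody can leave the epidermis blank beside stained neurons. Whether chick glia behave similarly is unknown, but approval rests on a negative, so check.

1. Split sibling cultures into two sets, so that the starting material is comparable.
2. Fix one set first. Give the other detergent-free primary while alive, then rinse and fix. An extracellular epitope is reachable on intact cells.
3. Match antibody dilution, permeabilizing detergent and imaging, so that differences reflect order. Add no-primary controls to show background.
4. Score glia, because neurons cannot vouch for them.
5. If glia stain when fixed first, keep that protocol and reject the marker.
6. If they stain only live, require that glial knockdown reduces the signal before believing it, since binding could be nonspecific.
7. If both sets are negative, try another detergent and a second antibody, since both orders could fail. Approve the marker only if the glia remain dark.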